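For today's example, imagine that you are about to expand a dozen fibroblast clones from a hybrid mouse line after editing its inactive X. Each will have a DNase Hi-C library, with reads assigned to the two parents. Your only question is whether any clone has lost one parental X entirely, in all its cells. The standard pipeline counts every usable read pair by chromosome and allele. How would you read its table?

You would read it just as it comes. There is a bias in these data, so let us see whether it can touch the answer. Pairs with both ends on the same chromosome make the inactive X look some 10–20% more abundant than it is. That matters when you ask whether a minority of cells carry an extra copy, and for that question you count only pairs between chromosomes.

But you are asking whether a chromosome has vanished from every cell. An absent X supplies no pairs of either kind. Its count collapses toward zero, leaving only a background of misassigned reads. A modest inflation can neither conceal that collapse nor produce it.

So take all the usable pairs. Divide one parent's X count by the other's, and divide that by the same parental ratio across the genome. A clone retaining both chromosomes will be in the neighborhood of 1, while complete loss sends the ratio toward zero or to a very large value. Flag those extreme clones for karyotyping, and expand the rest.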